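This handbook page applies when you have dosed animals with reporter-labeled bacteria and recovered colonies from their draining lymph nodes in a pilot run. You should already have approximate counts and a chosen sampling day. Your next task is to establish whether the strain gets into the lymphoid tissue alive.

1. Plate some nodes and image others. Plates establish viability, but bacteria in the capsule and attached lymphatics can alone yield hundreds of colonies.

2. Section imaging nodes untrimmed at several depths, so peripheral bacteria remain visible.

3. Stain B220, CD3 and nuclei to reveal the zones.

4. Above all, tile complete sections at about 40×, because selected fields distort the distribution. Count intact bacteria separately in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones.

5. Claim live entry only with positive cultures and bacteria inside the lymphocyte zones, since peripheral bacteria demonstrate only drainage.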